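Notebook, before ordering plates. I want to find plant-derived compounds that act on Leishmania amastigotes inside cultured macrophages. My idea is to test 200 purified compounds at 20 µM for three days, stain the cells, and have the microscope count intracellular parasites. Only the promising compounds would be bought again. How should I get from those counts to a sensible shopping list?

A hasty list could omit an active compound whose test dose harms the macrophages. In day-8 imaging of vivax hypnozoites in hepatocytes, parasite counts often rebound at host-toxic doses. For Leishmania, that is a risk I need to check.

I will titrate a known active into toxicity, with uninfected wells at the top doses, and see whether counts rise as host nuclei fall. Meanwhile, compounds losing about 20% or more of the nuclei get a precautionary dilution series whatever their parasite counts, even if few are rescued. I will buy on inhibition at doses that spare the macrophages.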